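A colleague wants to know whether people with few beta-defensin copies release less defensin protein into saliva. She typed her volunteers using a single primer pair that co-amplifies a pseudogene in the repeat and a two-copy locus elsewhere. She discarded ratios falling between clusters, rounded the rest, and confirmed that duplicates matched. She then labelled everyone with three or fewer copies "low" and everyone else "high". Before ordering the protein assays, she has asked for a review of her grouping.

The groups are not yet secure. This paralog ratio test (PRT) counts amplifiable copies, and pseudogenes readily accumulate uncatalogued variants. One under a primer can hide a whole copy, putting a four-copy volunteer squarely in the "low" group and blurring any protein difference. Duplicates repeat the error, and the cluster filter passes it.

1. Retype the volunteers at several sites, preferably in functional genes. This matters most. Use multiplex ligation-dependent probe amplification or about three PRTs with non-overlapping primer sites and different references. Include well-clustered samples.

2. Subtract the new calls from the originals, keeping the signs. A subset at minus one suggests dropout, so investigate before averaging. Losing one reference copy would, in principle, double the ratio instead.

3. Amplify discordant DNA with primers outside the original sites, then clone and sequence it. With N true copies, expect the variant in about one of N target clones, so high counts need many more clones. Check that variant clones fail under assay conditions while normal ones amplify.

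4. Calculate q as missed copies divided by total copies. With randomly distributed variants, the chance of undercounting is 1 − (1 − q)^N. If q were 0.02, that would be about 8% at four copies and 15% at eight. The real frequency depends on the primers and population, so she must measure her own.

5. Head unconfirmed values "Copies detected by single-locus PRT", with a footnote that primer-site variants can cause undercounting, usually by one. A three means "3 detected, 4 not excluded". Raise no call without evidence.

6. Compare the distribution with multi-marker results from similar populations. Examine the discarded samples too, because rejections can concentrate at high counts and pull the distribution down further.

Where independent markers agree, she can assign the groups and proceed with the protein comparison.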